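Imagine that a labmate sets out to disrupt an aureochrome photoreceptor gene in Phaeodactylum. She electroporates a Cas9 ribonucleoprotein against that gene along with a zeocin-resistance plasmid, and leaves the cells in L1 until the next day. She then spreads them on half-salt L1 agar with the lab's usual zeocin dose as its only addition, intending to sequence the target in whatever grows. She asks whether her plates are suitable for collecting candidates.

Her plates are suitable. Diatom editing calls for 5 µg/ml adenine when new APT knockouts are being selected on 2-fluoroadenine, since most of those colonies are otherwise lost. She is targeting a photoreceptor and selecting with zeocin, so neither APT editing nor that drug is involved. Her cells retain APT, and that much adenine would inhibit their growth.

She should carry on with the ordinary antibiotic agar, pick the resistant colonies, and sequence the aureochrome target to find those with both alleles disrupted.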